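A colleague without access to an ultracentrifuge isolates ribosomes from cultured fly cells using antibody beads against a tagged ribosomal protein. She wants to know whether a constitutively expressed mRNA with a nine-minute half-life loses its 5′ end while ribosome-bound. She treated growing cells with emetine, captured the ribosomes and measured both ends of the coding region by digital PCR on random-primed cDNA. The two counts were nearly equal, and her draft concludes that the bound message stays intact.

Nearly equal counts cannot settle this. Every intact molecule contributes to both assays, and transcription kept supplying intact molecules until harvest. A small population lacking 5′ ends would disappear into the measurement error, just as faint fragments are overlooked on a blot.

She should cut off that supply first. Add actinomycin D at 5 µg/mL, wait nine minutes, then add emetine at 100 µg/mL with the first drug still present. Harvest ten minutes later and capture ribosomes as before. Existing messages then enter decay without replacement, which raises the proportion of fragments. Because full-length RNA falls as 2^(−t/half-life), the nine-minute wait costs about half of it.

An excess of 3′ over 5′ copies, calibrated against intact RNA and checked against an untagged pulldown, would support decay on ribosomes. Its size would not give a decay rate or a steady-state abundance.

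Support for this timing is qualitative and comes from gradients, so she should also try a four-minute interval and emetine alone, keeping the condition with the clearest excess and adequate counts.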